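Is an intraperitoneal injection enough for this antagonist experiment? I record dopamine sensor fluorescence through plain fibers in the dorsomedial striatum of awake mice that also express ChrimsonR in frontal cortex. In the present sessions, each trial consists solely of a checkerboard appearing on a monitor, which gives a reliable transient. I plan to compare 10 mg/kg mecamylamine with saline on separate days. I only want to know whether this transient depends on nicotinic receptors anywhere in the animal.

Yes, go ahead with the injections. The route becomes a concern when dopamine is evoked by optogenetically driving cortical terminals in the striatum. That response can survive 10 mg/kg systemic mecamylamine despite having a large nicotinic component, so it has to be tested by infusion at the recording site. Your mice carry an opsin, but your trigger is a picture on a monitor, and visually evoked dopamine in this region is sensitive to the dose you propose.

Record a baseline, inject, and repeat the same trials after a fixed delay. Give every mouse both drug and saline, with the order counterbalanced. Take the peak within two seconds of checkerboard onset, and if you z-score, use one mean and standard deviation for the recordings before and after injection. Calculate percent remaining as 100 × post-injection peak / baseline peak, and compare treatments within mice. A loss of around half or somewhat more would be unsurprising.

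The result will not tell you where the receptors are, but your question does not require that.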